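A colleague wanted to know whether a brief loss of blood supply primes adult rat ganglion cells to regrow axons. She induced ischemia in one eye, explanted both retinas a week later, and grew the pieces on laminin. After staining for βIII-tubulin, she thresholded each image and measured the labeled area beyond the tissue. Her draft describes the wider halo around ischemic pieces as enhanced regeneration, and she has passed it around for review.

The halo does not yet support that claim. Ischemia sends more Müller cells and astrocytes out of explants, and some express βIII-tubulin, so labeled area can grow without a single extra axon. She should co-stain for the glial marker GFAP and, blind to condition, count only thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge. Regrowth may still be real, and comparing these counts between each rat's eyes will test it. Until then, her draft should say that the added area may reflect axons, glia, or both.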